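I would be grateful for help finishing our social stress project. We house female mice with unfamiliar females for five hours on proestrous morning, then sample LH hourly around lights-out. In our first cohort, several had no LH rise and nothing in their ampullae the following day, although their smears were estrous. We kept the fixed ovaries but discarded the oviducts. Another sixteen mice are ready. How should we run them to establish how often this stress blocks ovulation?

The most important change is to open the whole oviduct whenever the ampulla yields nothing. Some stressed mice with flat evening LH have oocytes further along, apparently because they ovulated early. Your present procedure would call them blocked.

Run the new cohort with concurrent unstressed controls, as follows.

1. At 16 to 17 hours after the expected LH peak, take both oviducts whole, leaving the ovary and a small piece of uterus on each. Controls should have distended ampullae with oocytes in cumulus.
2. Inspect the tracts in buffered saline with a dissecting microscope, then pierce distended ampullae and count.
3. For every flat or empty ampulla, work along the entire tube with fine needles. Write down each oocyte's location and the total, and mark damaged specimens.
4. Assign each mouse to approximately normal timing (ampullary oocytes), suspected early ovulation (oocytes beyond the ampulla), or no ovulation detected (both tubes completely searched and empty). That last class may include delayed animals.
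5. Define a surge separately, using mean proestrous morning LH plus three standard deviations from your assay.
6. Present surge status against ovulation class, allowing for mismatches.

For the first cohort, report that those mice had no detected surge within the sampling window and no ampullary oocytes. You can conclude that normally timed ovulation was disrupted, but cannot distinguish early, delayed and blocked ovulation. Have the fixed ovaries examined for fresh corpora lutea. The smears show only estradiol exposure.

Little is known about how common early ovulation is, and you may see none or several cases. If it appears, verify it with earlier dissections in a further cohort. Its trigger is unknown, so do not infer an early surge. To look for one, sample LH from stress onset, initially every 15 minutes because its half-life is about 20 minutes, and bleed unstressed controls identically.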